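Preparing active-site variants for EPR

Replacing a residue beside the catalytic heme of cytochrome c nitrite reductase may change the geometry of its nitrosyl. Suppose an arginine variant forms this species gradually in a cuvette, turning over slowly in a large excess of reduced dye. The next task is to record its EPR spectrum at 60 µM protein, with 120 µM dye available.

The signal reflects a balance between nitrosyl formation and NO departure. Abundant dye replaces every loss, but two equivalents soon run down, so direct scale-up sacrifices half the intensity or more.

Shift the balance with NO itself. After 30 minutes of anaerobic reduction with 2 mM nitrite, add a thirtyfold excess of diethylamine NONOate over enzyme. Freeze after 60 more minutes under a cap, because accumulation is slow, apparently paced by proximal ligand loss that drives an uphill reduction. Occupancy can approach completion, but confirm this for each variant by counting spins.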